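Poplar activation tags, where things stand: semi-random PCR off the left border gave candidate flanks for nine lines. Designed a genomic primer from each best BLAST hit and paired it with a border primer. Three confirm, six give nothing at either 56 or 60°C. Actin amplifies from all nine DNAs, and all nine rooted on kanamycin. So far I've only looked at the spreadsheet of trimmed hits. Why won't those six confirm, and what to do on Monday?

My best bet is that most of the six are mispriming products rather than real junctions. Actin and rooting suggest usable DNA and real transformants, but any poplar fragment gives a BLAST hit, and trimming hid the evidence.

On Monday I'll open the raw reads, using the three confirmed lines for comparison, and check in this order:

1. Is there a junction? A real read continues beyond the border primer through the expected T-DNA, often truncated, then into poplar. Poplar directly after the primer suggests mispriming and means a new walk. If the read starts too late to tell, I'll sequence from the other end.
2. Did I pick the right locus? Poplar's duplicated genome makes paralogs easy to confuse, and my clone may differ from the reference. I'll compare the top hits and redesign from my own read.
3. Does my genomic primer point toward the T-DNA, and does the border primer's site survive? If not, I'll replace that primer.
4. Does the read enter backbone or another T-DNA? Then I'll walk from the right border, avoiding the repeated enhancers.

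I'll test new primers with a genomic partner on wild-type DNA, then require a junction band only in the tagged line. New walks get nested border primers and a wild-type control, with inverse or adapter-ligation PCR as the fallback.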